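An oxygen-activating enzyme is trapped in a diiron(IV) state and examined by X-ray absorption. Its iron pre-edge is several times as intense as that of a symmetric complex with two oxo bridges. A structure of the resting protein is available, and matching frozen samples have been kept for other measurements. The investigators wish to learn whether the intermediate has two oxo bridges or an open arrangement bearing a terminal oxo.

Question 1. What may be concluded from the intensity?

At least one iron departs strongly from centrosymmetry. The pre-edge gains strength through 3d–4p mixing, and short, unevenly placed Fe–O bonds cause this in bridging as well as terminal positions. Skewing a closed core can multiply its calculated area by about four, bringing it into the open-core range. The excess therefore favors neither a skewed closed core nor an open one over the other.

Question 2. What work would tell them apart?

Begin by modeling symmetric closed, skewed closed and open sites inside the protein, with varied terminal protonation and hydrogen bonding. Then apply the two decisive tests. First, compare each Fe–Fe distance with EXAFS, expecting roughly 2.8–3.0 Å for closed sites and no less than about 3.2 Å for open sites. Second, record a Mössbauer spectrum and simulate it from each model's pair of isomer shifts, which are accurate to around 0.1 mm/s. Use the experimental quadrupole splitting, as theory predicts it less well. Strong skewing drives the shifts far apart, so one narrow doublet is evidence against it. Two doublets do not prove skewing, because an open site may also contain unlike irons.

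Question 3. What role remains for calculated pre-edges, and when is an assignment justified?

They provide a further consistency check. Compare the profile, the mean energy Σ(fE)/Σf and the area kΣf, where f is oscillator strength and E is transition energy. Calibrate k and the energy offset on identically treated known complexes, and give areas an uncertainty of 10% or more. Accept a candidate only when it accounts for all the observations. For example, high intensity, similar irons and a long separation together support an open core. The numerical guides have a narrow computational basis and do not show how common skewed cores are, so recompute them for the ligands and spin state at hand.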